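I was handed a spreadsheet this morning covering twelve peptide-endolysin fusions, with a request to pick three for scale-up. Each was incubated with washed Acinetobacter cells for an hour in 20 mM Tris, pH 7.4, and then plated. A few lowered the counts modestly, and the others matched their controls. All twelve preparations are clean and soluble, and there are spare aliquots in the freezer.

A fusion's killing can shift by orders of magnitude with buffer identity or a small pH change. My apparent duds could therefore include the best enzyme, and replating from that Tris would never tell me. I can't predict which, since so little is known.

Before choosing, I'll put all twelve through 20 mM HEPES and Tris, both at pH 7.4 and 8.0, at 37°C. I'll count neutralized samples at 0, 1, 3, 6 and 12 hours beside matching storage-buffer controls. Wherever controls survive, I'll compare log10(control/treated) across that shared panel, favoring conditions our application allows.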